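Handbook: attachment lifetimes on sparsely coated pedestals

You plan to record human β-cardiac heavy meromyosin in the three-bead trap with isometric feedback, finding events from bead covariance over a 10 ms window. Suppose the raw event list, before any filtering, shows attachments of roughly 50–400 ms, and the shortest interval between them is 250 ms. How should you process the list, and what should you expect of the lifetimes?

The usual approach is a single pass of peak-to-peak detection, whose weakness is that a brief covariance rise under feedback can be scored as a detachment. This has been seen in passing with this motor on one instrument. It leaves two events separated by a very short gap. Here the suspect gaps would be under 20 ms, twice the window, and your shortest is 250 ms. Expect no shortening of lifetimes from this source.

1. Keep events that run from the unbound covariance level to the bound level and back, because these are complete attachments.
2. Time each at the threshold that best separates the two fitted Gaussians, so that starts and ends share one criterion.
3. Drop events under 20 ms, which this window resolves poorly.
4. Average motor-bead force, omitting 2 ms at each end to avoid the transitions.
5. Subtract the baseline 4 ms after detachment, confirming that force has relaxed so that your zero carries no load.

There is nothing to join, so fit the single-pass lifetimes as usual.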